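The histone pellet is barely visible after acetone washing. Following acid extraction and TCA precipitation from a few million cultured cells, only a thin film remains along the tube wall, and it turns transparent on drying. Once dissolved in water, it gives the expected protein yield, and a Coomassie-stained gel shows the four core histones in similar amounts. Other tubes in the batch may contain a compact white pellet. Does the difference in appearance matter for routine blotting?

No, the difference doesn't matter. Histones often coat the tube wall as a film that dries clear, and your yield and four balanced core bands show that the prep worked. A compact white pellet can simply reflect more material, different packing or residual salt.

- Spin with the hinge facing outward so you know where the film is, and remove the acetone from the opposite side.
- Air-dry only until the acetone has gone, since overdried protein dissolves slowly.
- Pipette the water repeatedly down that wall to recover everything.

Carry on with about 1 to 2 µg per lane on a 15% gel, transfer to a 0.2 µm membrane, and normalise to total H3.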